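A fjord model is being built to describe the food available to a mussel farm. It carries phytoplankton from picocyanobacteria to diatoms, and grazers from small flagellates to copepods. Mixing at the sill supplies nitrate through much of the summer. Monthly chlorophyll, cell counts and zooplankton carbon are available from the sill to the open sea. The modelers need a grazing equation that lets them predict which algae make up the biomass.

Start from how the counted biomass arises. Each group accumulates until losses balance growth. Tiny cells compete best for nutrients, so larger cells gain ground when grazers hold the tiny ones down. If all grazers stop feeding at the same food level, the best competitors keep a protected stock. Diatoms can then come last despite ample mixing and realistic chlorophyll.

Small grazers must therefore keep feeding at concentrations where large ones quit. A power law expresses this:

T = a·V^0.27,

with threshold T in mmol C/m³, grazer volume V in µm³ and a = 0.012. These constants rest on sparse feeding data and do not follow from the argument.

Let F be a grazer's total prey, weighted by size preference. Only X = max(F − T, 0) is available. Saturating intake with a smooth onset gives specific ingestion gmax·X/(X + k)·(1 − exp(−ΛX)), where gmax is the maximum rate, k is the half-saturation constant and Λ = 1 m³/mmol C. Apportion this among the prey.

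Also run a = 0.025 and a shared threshold, then judge all three against group biomass along the fjord.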